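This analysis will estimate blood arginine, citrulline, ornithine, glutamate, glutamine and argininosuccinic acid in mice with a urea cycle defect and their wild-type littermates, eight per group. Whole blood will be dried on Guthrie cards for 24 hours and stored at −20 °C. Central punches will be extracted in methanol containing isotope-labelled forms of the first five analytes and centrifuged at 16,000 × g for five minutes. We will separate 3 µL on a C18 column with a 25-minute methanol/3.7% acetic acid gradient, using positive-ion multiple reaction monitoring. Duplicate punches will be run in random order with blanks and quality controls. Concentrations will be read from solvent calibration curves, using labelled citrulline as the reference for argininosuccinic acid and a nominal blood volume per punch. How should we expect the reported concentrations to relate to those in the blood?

These polar amino acids are weakly retained on C18 and will elute early, near salts and other blood components that can alter ionisation. For the five with their own labelled standards, analyte and standard experience essentially the same suppression, which cancels in the ratio. Argininosuccinic acid lacks that protection. It differs from citrulline in charge and probably in retention, so the two may be suppressed quite differently, and solvent calibrators cannot correct this. Duplicate punches will share the bias. We will therefore measure its response in spiked blood spots from both genotypes and, if this differs from solvent, use blood-spot calibrators or its own labelled standard.

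Arginine, citrulline, ornithine, glutamate and glutamine should give reasonable estimates of whole-blood concentrations, within the usual limits of extraction recovery and nominal punch volume, and can be compared between groups. Argininosuccinic acid should be reported as semi-quantitative until checked. A large accumulation in the mutants would still be evident, but the absolute values could be substantially wrong, more probably low than high.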